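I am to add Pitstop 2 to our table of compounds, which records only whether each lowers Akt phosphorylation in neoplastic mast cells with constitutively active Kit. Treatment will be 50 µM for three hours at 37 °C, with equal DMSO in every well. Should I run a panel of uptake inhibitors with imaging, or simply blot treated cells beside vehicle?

Solvent effects are the usual objection, but the matched DMSO covers those.

What gives me pause is that I am closing one pathway and reading a downstream endpoint. A bypass can then take over, and the result gets the wrong explanation. With clathrin blocked, mutant Kit can be degraded, probably after entering through rafts, so receptor loss passes for an effect of surface retention. Reports are mixed, and anyone claiming retention should check Kit levels in their own cells.

To mislead me, though, the bypass needs a mechanistic claim to spoil, and our table makes none. If phosphorylation falls because Kit disappears, the compound has still lowered it. I will take the simple comparison, blot replicate treated and vehicle samples, and report phospho-Akt divided by total Akt.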